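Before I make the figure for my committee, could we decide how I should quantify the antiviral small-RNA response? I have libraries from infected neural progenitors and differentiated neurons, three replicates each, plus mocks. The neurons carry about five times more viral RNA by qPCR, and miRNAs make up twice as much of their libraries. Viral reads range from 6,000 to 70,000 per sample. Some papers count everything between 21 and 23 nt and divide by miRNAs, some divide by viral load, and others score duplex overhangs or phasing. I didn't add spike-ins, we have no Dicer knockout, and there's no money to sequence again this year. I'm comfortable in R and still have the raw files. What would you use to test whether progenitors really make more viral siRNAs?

I'd use viral 21–23-nt reads per million host-mapped reads, divided by relative viral load, and show the unadjusted values alongside. That separates how much candidate siRNA the cells contain from how much they have per unit of viral RNA. I wouldn't use miRNAs as the main denominator, because that alone favors progenitors twofold. Dividing by load favors them another fivefold, so identical viral read fractions could look tenfold different.

First establish that the reads look like siRNAs. Remap 18–30-nt reads end to end against host and virus together, allowing one mismatch and counting each read once, and exclude positions that also appear in mocks. Then make three panels:

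- Show length distributions by strand. You want a peak near 22 nt on both strands, since a broad smear from the abundant strand suggests degradation. The ratio of 21–23-nt reads to flanking lengths is useful because it needs no external normalizer.
- Show enrichment for duplexes with 2-nt 3' overhangs as a z-score against other offsets. Repeatedly subsample to equal numbers of 21–23-nt viral reads, since scores depend on depth, and check that one hotspot isn't driving it. I'd skip phasing unless reads clearly run in register from a terminus.
- Show abundance before and after load adjustment, using each sample's own qPCR value and plotting all replicates.

In R, compare log2 values with a Welch t-test, or a paired test if the cultures were matched, and report the fold change and confidence interval. Subsamples don't count as replicates. For a backup slide, repeat with miRNAs and non-miRNA host reads as denominators. If the direction flips, the abundance result is inconclusive.

If progenitors win on both signature and adjusted abundance, you can say they accumulate more siRNA-like reads relative to viral RNA. If neither cell type shows the signature, call them virus-derived small RNAs. Per-cell production and Dicer dependence will have to wait for spike-ins and a knockout.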